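A patch of pure blue on a brain diffusion map can conceal nerve fibres running left to right. Those fibres inflate the ALPS index, which is meant to track water movement alongside vessels, so brains with more crossings appear to have more movement.

In functional imaging, smoothing confined by anatomy averages fewer image elements than ordinary smoothing of equal width. If the accuracy score penalises averaging, it can win just by doing less. Both scores credit one property with another's contribution.

**Worked case.**

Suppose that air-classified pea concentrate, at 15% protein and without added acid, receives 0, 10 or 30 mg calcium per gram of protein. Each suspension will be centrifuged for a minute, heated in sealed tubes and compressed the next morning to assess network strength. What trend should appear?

Hardness also has a second contributor, the number and size of flaws, and like fibre crossings or averaging, this differs between the groups. Expect softer gels with calcium, inviting a mistaken claim that it damages the network.

The probable reason is particular to these suspensions. Calcium creates a weak gel that keeps its bubbles during brief centrifugation, and heat merges them into voids, whereas pressure would shrink them. Voids cannot be masked out of a compression test as crossings can from an image. Instead, photograph cross-sections at every dose and measure the small-strain storage modulus at 1 rad/s. Falling hardness with a steady modulus and growing voids suggests defects.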